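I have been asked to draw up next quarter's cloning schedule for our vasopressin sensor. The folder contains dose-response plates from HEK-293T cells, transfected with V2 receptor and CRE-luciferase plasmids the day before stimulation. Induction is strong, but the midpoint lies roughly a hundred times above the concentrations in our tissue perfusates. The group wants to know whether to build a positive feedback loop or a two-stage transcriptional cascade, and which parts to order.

Cells in a transient transfection receive very different numbers of plasmids, so these curves blend cells with very different receptor levels and backgrounds. That is probably why this format can make a sensor look over a hundred times less sensitive than it would be as a stable line. Our entire gap could fit inside that error, so I cannot justify either amplifier yet. Retuning the DNA doses would move average expression and leave the spread.

I will schedule integration first. The receptor goes into a selectable Sleeping Beauty transposon, delivered with transposase. I will select for about ten days, checking that untransfected cells die, then transfect the reporter into the pool. Triplicate wells get vehicle or 1 pM to 10 µM vasopressin for 24 hours, beside transient and receptor-free controls. I will fit EC50 in independent runs and ask whether perfusate concentrations give graded signals above the vehicle mean plus three standard deviations.

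Evidence for so large a shift is narrow, so ours needs measuring. I will order amplifier parts only if the pool and its best clones fall short.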